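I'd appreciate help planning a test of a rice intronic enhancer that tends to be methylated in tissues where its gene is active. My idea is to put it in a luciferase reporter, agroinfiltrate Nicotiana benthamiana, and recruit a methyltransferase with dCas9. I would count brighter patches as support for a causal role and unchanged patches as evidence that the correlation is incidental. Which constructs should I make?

Adding a methyltransferase and watching for brightening is the usual test, but it assumes that the delivered DNA stays unmethylated until your enzyme changes it. In these leaves, a reporter that fails to brighten noticeably can still lose much of its signal under targeted demethylation. This is known for a single methylation-activated Arabidopsis element, so treat your rice enhancer's baseline as unknown. Unchanged patches would not show that your correlation is incidental.

Make a second series in which each construct carries the enhancer, a 35S minimal promoter, luciferase, one guide, and UBQ1-driven dCas9-TET1cd to drive demethylation. Use three guides individually, covering the center and both ends, because a response can hinge on the guide. Duplicate the series with catalytically dead TET1cd. Complete the set with scrambled-guide, dCas9-only, and methylation-independent LAP1 controls.

Infiltrate the TET1cd and methyltransferase series in parallel, spray with luciferin, and image. Count reproducible dimming that needs both a targeting guide and active TET1cd as support for your causal hypothesis, even if the methyltransferase patches never brighten.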